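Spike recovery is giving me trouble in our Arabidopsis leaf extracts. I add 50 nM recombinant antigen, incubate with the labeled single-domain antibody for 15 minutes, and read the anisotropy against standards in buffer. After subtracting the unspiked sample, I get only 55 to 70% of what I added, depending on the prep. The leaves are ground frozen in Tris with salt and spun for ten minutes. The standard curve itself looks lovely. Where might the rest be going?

My best bet is that leaf proteases are destroying some of it. Grinding releases vacuolar proteases, your buffer has nothing to stop them, and their activity varies between preps. They can also clip the label off the antibody, which lowers anisotropy too. Extract on ice in 100 mM Tris pH 7.5 and 150 mM NaCl with a plant protease inhibitor cocktail, 1 mM PMSF and 10 µM E-64. Adding 2% PVPP and 5 mM ascorbate will limit damage from oxidized phenolics.

The next possibility is that the antigen is all there, but your buffer curve doesn't apply in extract. Pigments and leftover chloroplast fragments add fluorescence and scatter, while nonspecific binding raises the baseline and compresses the response. Spin twice at 16,000 g or more for 15 minutes at 4 °C, include 0.05% Tween 20, and subtract a probe-free extract blank from the parallel and perpendicular intensities separately.

Also check the arithmetic. Convert each reading to concentration before subtracting, because endogenous antigen pushes the spike onto a flatter part of the curve. Dilute if the total approaches the plateau.

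To tell these apart, let the spike sit in extract for 0, 30 and 60 minutes before adding antibody, with and without inhibitors. Falling recovery that inhibitors rescue means proteolysis, which a western can confirm. A constant shortfall that improves when you spike into fivefold diluted extract points to matrix interference. Reread the plate after another 30 minutes as well, since a rising signal means 15 minutes is too short for equilibration.

If recovery stays below about 80%, pass the extract through a desalting spin column to remove small interfering compounds, and make your standards in identically treated knockout extract. Without a knockout, use standard addition on each prep. Avoid a single correction factor, since the loss varies.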